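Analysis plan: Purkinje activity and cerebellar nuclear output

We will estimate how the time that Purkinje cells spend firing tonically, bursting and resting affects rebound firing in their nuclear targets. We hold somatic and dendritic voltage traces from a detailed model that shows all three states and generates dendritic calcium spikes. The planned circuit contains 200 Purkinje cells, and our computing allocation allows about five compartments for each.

Rebound estimates depend on the pattern of inhibition, so we will validate the small cell first. Conventional collapse brings its spike generators closer and can eliminate tonic firing, leaving the targets with only bursts and pauses. Increasing dendritic load does not replace the lost length.

The cell will comprise the original soma, a thin active coupler, and three serial cylinders with radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ over their constituent branches. The coupler will carry dendritic mechanisms and begin at a length of 400 µm and a diameter of 3 µm. The full-to-reduced dendritic area ratio, recomputed after each change, will multiply dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities.

Coupler length will be the main fitted parameter, with axial resistivity fixed at our value. Immediate bursting will prompt lengthening, while absent bursting will prompt trials in both directions. Acceptance requires all three states, one calcium spike per burst, and none during tonic firing.

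Because the coupler is nonanatomical and only qualitatively supported, we will also compare synaptic responses with the detailed cell before measuring rebounds in the circuit.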